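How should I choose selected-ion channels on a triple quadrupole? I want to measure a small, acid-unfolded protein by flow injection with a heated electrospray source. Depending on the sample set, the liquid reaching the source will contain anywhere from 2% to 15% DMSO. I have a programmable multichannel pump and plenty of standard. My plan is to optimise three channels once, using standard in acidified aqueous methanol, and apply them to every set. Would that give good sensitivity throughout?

It might not, so select channels at each DMSO level you will use. On a heated-source Q-TOF, acid-unfolded horse myoglobin and cytochrome c change little or gain slightly in charge below about 3% DMSO, then lose charge, finishing one to three lower near 15%. Fixed channels can miss the best peaks. Your instrument and protein may behave differently, and labs do not all agree, so measure the effect as follows.

1. Switch to full scan. Include the entire DMSO-free envelope and some range on either side, with more at high m/z.

2. Infuse standard without DMSO, then premixed at each working level. Flush and repeat the DMSO-free standard. Hold protein, acid and source settings steady throughout.

3. Calculate each spectrum's average charge, Σ(zI)/ΣI, where I is the intensity of charge state z.

4. Compare each shift with the difference between the two DMSO-free runs. Where it is larger, in either direction, choose the three adjacent states with the greatest combined intensity at that level. Elsewhere, retain the original three.

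5. Set the channels to m/z = M/z + 1.007. Use the average mass for M, leaving out any cofactor that acid releases.

Your pump also allows an online scan. Merge a constant protein flow with DMSO and diluent streams, and change the ratio of those two in about forty one-second steps at constant total flow. Correct for dilution and for the transit time to the source, so that each spectrum is assigned the right concentration. Flush between runs, because DMSO lingers in tubing. This is workable, though it has not been shown to beat premixed samples.

With a handful of sample sets, I would use premixed standards, save a channel list and calibration for each DMSO level, and stay in full scan for any level not yet measured.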